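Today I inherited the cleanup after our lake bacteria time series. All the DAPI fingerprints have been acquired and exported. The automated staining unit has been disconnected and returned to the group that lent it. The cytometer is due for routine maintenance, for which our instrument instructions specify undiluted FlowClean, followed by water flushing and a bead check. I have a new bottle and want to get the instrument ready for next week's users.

Is there any reason to depart from the instructions? Cleaner strength matters when FlowClean runs between samples through a shared syringe and chambers in which bacteria are then fixed and stained. With only two water rinses, some protease and detergent probably remain and act on the cells during incubation. That is the arrangement in which I would use a 1% solution to protect the DAPI patterns.

Here the staining unit has gone and the measurements are finished. No sample is going to incubate in a freshly washed chamber, and nothing I do today can affect the exported data. This is ordinary cytometer maintenance, which a dilute between-sample wash does not replace.

I will use the FlowClean undiluted for the specified contact time and complete all the prescribed water flushing. Then I will look at the background on clean water and run the beads. If both meet our usual acceptance limits, I will enter the cleaning in the log and release the instrument for next week.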